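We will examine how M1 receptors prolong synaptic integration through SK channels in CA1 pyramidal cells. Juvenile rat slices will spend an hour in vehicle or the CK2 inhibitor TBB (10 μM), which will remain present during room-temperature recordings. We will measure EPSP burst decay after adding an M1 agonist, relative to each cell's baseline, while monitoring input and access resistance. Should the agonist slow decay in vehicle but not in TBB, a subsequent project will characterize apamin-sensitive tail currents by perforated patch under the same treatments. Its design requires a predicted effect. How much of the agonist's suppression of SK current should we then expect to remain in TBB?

The prediction depends on whether losing the EPSP effect in TBB would show that CK2 carries the signal from receptor to channel. That is plausible, since CK2 phosphorylates calmodulin bound to SK channels and lowers their calcium sensitivity. Poor drug penetration is a small concern after an hour with continued exposure, and resistance monitoring should expose deteriorating recordings.

However, each baseline is recorded after TBB has acted, so normalization removes whatever the drug did during that hour. CK2 has many substrates, including NMDA receptors and the calmodulin serving M channels, and TBB is imperfectly selective. If it already slows decay, or reduces the synaptic calcium entry that recruits SK, the agonist could lose its effect on EPSPs while still inhibiting the channels. Stable input resistance would not exclude a synaptic change.

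The second experiment also samples something different. EPSP decay reflects SK channels near synapses together with other conductances, whereas a tail current evoked from the soma favours channels activated by voltage-gated calcium entry within reach of the clamp. It bypasses the synaptic steps where TBB might have interfered. Meanwhile, M1 receptors activate PKC through Gq, offering a route to suppression that TBB should spare and perforated patch should preserve. Abolition would require both that TBB blocked the EPSP effect at the SK channel itself and that this other channel population depends on CK2 alone. The first result would establish neither.

The better planning expectation is therefore that most of the suppression, possibly all of it, will remain in TBB. Confidence is moderate, and no exact percentage follows from the EPSP data. Compare unnormalized baseline decay between the groups before attributing the first result to CK2, and size the tail current study to distinguish full preservation from a modest reduction.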